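A test that stops short of the outcome will count some failures as successes.

Coat polymer–RNA delivery particles with polysorbate and a targeting protein, and their size and charge look normal in buffer. Yet cells may take up almost none, possibly because the particles disintegrate in culture medium.

Or take cohesin, a protein ring that encircles DNA. DNA that stays bound through cold salt washes is scored as loaded, but an unfinished intermediate survives those washes too. Both tests ask too little.

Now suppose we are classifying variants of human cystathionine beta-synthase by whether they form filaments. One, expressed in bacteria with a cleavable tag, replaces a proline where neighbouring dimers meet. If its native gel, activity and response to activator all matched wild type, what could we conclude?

Here too, we would be certifying a finished state with tests that something less can pass. Dimers catalyse and respond to activator, so they score as cohesin's intermediate does. The gel, like sizing in buffer, describes other conditions than those we care about. We could label this variant filament-forming when cryo-EM would show almost nothing but dimers.

So conclude only that catalysis and regulation survive. The proline's position is the better warning, especially if the variant melts at a lower temperature than wild type, though neither proves that filaments are lost. Freeze both proteins at the same concentration in the same buffer. Pick the variant first as single, dimer-sized particles, without helical symmetry, and trace filaments only if you see them.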